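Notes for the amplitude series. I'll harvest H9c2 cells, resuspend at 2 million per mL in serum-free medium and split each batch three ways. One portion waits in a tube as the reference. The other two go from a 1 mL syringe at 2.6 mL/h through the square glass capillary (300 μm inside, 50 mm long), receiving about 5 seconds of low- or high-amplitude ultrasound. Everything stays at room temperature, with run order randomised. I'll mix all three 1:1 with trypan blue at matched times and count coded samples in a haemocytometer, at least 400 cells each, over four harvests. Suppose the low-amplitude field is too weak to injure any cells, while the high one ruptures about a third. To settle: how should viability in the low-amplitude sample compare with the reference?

Low-amplitude viability should match the reference within counting error. If the reference reads 95%, expect about 95% at low amplitude, with a clear drop at high amplitude, to around 63% if the ruptured cells remain countable.

The reference never passes through the capillary, so could pumping alone kill some cells? At 2.6 mL/h through a 300 μm square bore, mean velocity is 8 mm/s and transit takes about 6 seconds. Flow is laminar, with a Reynolds number between 2 and 3. Wall shear stress is roughly 0.2 Pa, less than arterial endothelium experiences continuously and orders of magnitude below what ruptures suspended cells in seconds. The bore is also some 15–20 cell diameters wide, so nothing gets squeezed. Pumping will add no measurable death, and the tube is a fair reference.

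Medium, temperature and staining time are shared by all three portions. With 400 cells counted near 95% viability, each count has a standard error of about one percentage point. Gaps of two or three points within a harvest are ordinary noise and should go in either direction.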